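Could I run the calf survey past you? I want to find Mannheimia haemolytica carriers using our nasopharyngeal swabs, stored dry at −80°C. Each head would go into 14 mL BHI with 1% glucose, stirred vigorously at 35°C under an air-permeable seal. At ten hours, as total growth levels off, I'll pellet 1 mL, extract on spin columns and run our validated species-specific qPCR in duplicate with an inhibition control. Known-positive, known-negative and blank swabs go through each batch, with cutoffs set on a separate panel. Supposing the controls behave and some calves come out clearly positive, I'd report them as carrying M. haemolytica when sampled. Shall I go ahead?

Dry freezing can kill some Mannheimia haemolytica, and the survivors must compete in a nonselective broth. Glucose may acidify that broth, although vigorous aeration should limit fermentation, and a plateau in total growth need not mean that the target grew well. A lightly colonised swab could therefore be missed while a richer positive control succeeds. That would matter for estimating prevalence or declaring calves free of carriage, but the proposed claim concerns only clear positives, and poor recovery cannot create target DNA.

Related Pasteurellaceae could multiply enough to challenge the assay's specificity. However, the qPCR is validated as species-specific, known-negative swabs undergo the same enrichment, and the cutoffs come from a separate panel. Nothing stated suggests cross-reaction. Transfer between stirred cultures is another route to false positives, but the vessels are covered, and clean blanks and negatives in each batch weigh against it. Inhibition from the dense pellet is checked directly and would tend to hide positives anyway.

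The assay might also detect DNA from cells that never grew. Those cells would still have come from the calf's nasopharynx, and death in the freezer has no bearing on carriage at sampling. Likewise, unequal growth breaks the link between Ct and original load, and one swab cannot establish persistent colonisation, but neither load nor persistence is being reported.

None of these risks seriously threatens the intended conclusion, so go ahead as planned. Provided the controls behave, clearly positive calves can be reported with high confidence as carrying M. haemolytica when sampled.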